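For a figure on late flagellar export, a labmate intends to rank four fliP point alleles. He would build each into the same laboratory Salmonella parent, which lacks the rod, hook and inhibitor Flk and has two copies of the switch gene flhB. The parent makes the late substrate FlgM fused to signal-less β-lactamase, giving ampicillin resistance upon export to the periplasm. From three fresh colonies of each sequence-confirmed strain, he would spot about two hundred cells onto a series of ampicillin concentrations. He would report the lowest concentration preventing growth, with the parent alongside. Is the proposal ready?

Run the comparison as proposed, and read reproducible differences as effects of the constructed alleles.

The concern with this reporter belongs to selections from huge populations. When around a billion cells of this Salmonella background are plated on ampicillin, rare secY mutants grow along with flagellar pore mutants, most likely because the general Sec pathway carries their fusion across the membrane. Such survivors must be sorted by deleting fliP and retesting resistance.

Here each spot starts with about two hundred cells of a defined strain. An inoculum that small is unlikely to contain a rare resistant mutant of any kind, whatever its export route. Growth therefore reflects the genotype he built, and neither extra deletion strains nor secY sequencing is needed.

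His parent control and separate starting colonies already cover the ordinary sources of error. He should use the same medium and incubation time throughout, record the inhibitory concentration for each replicate, and rank the alleles by resistance for the figure. The plan is approved as written.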